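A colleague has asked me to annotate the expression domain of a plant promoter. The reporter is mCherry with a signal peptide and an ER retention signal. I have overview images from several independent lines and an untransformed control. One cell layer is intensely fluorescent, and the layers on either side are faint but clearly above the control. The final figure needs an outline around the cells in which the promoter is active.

My first impulse is to outline everything above background, since ER proteins generally stay in their own cells. But the targeting signals do not guarantee that every molecule reaches the ER. Any free mCherry can slip through plasmodesmata, leaving a halo that looks like weak expression in every line.

What I need most is a close view of the faint cells' nuclei. I will use thin confocal sections, high magnification and an exposure chosen for those cells, then score each layer. A fluorescent mesh encircling an unlit nucleus goes inside my outline, with a caveat for protein inherited at division. Cells with only nuclear and cytoplasmic fluorescence stay outside as probable recipients, particularly if they dim with distance from the ER-labeled layer. I cannot exclude slight expression in them. Blur that disregards cell borders is probably stray light.

Not every ER reporter does this, and nobody has given a brightness threshold I could rely on. I will ask for the same promoter driving a bulky tandem fluorophore and compare boundaries at similar sensitivity.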